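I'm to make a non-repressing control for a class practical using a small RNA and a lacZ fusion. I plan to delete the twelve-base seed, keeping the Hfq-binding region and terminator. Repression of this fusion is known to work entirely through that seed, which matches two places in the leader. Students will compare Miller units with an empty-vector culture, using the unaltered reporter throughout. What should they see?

One deletion will remove more than one contact, and losses that travel together are easily credited to a single cause. That would matter if I were trying to rescue repression at the best site. The other duplex would stay broken, and I could wrongly reject pairing unless I compensated the sites separately and together.

But I'm neither rescuing anything nor assigning importance to a site. I only need repression gone, and losing both duplexes serves that purpose. Students should see activity close to the empty-vector value. I'll make the deletion as planned and run it beside intact RNA and empty vector.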